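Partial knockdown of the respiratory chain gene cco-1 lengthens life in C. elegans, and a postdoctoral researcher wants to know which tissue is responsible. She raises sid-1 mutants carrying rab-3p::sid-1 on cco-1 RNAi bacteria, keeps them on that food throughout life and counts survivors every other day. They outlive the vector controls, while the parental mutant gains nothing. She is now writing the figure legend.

Start from what the assay requires. A cell silences cco-1 efficiently when it has both SID-1 and access to double-stranded RNA. The food supplies RNA throughout life, so survival reflects every tissue that makes SID-1 at any age.

That set can grow. The rab-3 promoter can drive gut expression from roughly day 5 of adulthood, and rab-3p::sid-1 can permit intestinal RNAi. Subtracting the parental response thus leaves the neuronal effect together with any intestinal effect. One comparison cannot determine two unknowns, so the legend should say neurons, intestine or both.

Two further measurements help separate them. First, establish where silencing happens. Image a promoter reporter on days 1, 5 and 10 against equally old nontransgenic worms, test elt-2, bli-3 and unc-112 RNAi, and above all measure reporter silencing across tissues in aged adults. Include RNAi-competent and unrescued controls. Second, measure the gut's effect directly using nhx-2p::rde-1 rescue. Comparable extension leaves neurons unproven, while unchanged survival with verified knockdown supports them.

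Few constructs have been examined, and leakage's contribution to lifespan remains unmeasured.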